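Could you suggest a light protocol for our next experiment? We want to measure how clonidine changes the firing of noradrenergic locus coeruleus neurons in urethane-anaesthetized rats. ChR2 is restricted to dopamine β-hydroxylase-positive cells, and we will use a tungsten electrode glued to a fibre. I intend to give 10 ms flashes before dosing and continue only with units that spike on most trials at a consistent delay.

Begin with 1 s pulses at 20 mW and 445 nm, keeping units that fire above baseline. Some ChR2-expressing neurons in rat locus coeruleus respond too slowly to pass your 10 ms rule. Next, run 5–100 ms pulses and write down what each unit requires.

Because findings vary between labs, test slices from your rats too. Long pulses should excite labelled cells without exciting unlabelled neighbours. If both are excited, present the slow units separately. Give clonidine for every light-excited unit, counting the slow ones as provisionally tagged.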